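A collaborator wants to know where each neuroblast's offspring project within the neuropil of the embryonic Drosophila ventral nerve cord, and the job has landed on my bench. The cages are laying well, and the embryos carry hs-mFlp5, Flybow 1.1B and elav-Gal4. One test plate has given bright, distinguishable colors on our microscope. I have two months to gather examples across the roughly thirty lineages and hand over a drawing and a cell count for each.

The usual plan would be to heat everything very early and trust each neuroblast to inherit its color from the neuroectoderm. That would leave me short of about a fifth of the lineages, namely NB2-4, NB3-3, NB4-3, NB4-4, NB5-4 and NB6-4. Recombination apparently takes place in neuroblasts that have delaminated, often after their first division, so the late arrivals need a later shock.

I will therefore run two sets of plates from one-hour lays at 25°C. The early set receives its single shock 2.5–3.5 hours after laying, at stages 5–8. The late set receives its own at 6–7 hours, at stage 11. I will draw early lineages from the early set, because a late shock misses several of their progeny.

For the shock, I will seal the agar plates and try 28 minutes in 37°C water, tuning this until clones are separable. To restrain further recombination, the early set then rests at 14.5°C for 16–18 hours and the late set for 20 hours. They get 5.5 hours and 2 hours, respectively, at 25°C to build fluorescence. I will scan living stage 16–17 embryos, with unswitched GFP outlining the cortex and neuropil.

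Each clone gets identified from its location and surviving axon paths, then compared with dye-labeled lineages. I should expect some glia with elav, and low counts generally. I may never see aCC and pCC in NB1-1 or TB in NB1-2, and RP2 will seldom appear in NB4-2. The drawings must flag these gaps. If my collaborator needs entire lineages, I will put DiI on individual neuroectodermal cells.

After every session I will update a table of lineage against shock time. That is my check, since the timing of recombination has only been deduced and the windows may not be ideal. For a persistently scarce lineage, I will retime the shock toward its delamination first. I cannot promise NB5-5 at all.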